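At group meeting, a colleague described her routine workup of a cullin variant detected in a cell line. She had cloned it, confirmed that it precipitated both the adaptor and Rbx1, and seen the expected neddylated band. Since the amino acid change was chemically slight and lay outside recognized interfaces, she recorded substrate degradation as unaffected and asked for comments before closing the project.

Her conclusion is premature. Such a variant can assemble properly yet lose activity, apparently because its adaptor holds substrate less well. How often this happens is unknown.

She should precipitate the adaptor from vector, wild-type and variant samples at matched expression, then compare bound substrate per adaptor. A short proteasome block will keep unequal substrate levels from obscuring a defect. She should also silence cullin and adaptor individually in the source line and several wild-type lines. If confirmed silencing raises substrate everywhere except her line, its pathway is probably already inactive.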